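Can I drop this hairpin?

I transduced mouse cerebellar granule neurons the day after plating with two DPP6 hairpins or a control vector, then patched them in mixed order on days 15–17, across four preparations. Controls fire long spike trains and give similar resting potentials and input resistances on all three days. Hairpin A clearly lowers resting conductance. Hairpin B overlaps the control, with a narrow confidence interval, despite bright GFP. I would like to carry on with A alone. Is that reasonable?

Cultured granule neurons keep changing electrically until about two weeks after plating, and the effect of DPP6 knockdown on conductance appears to be much larger once they have settled. That is why a negative result at days 8–10 deserves suspicion. A good hairpin can look inactive then, even beside controls of the same age.

You recorded on days 15–17, however, and your controls fire repetitively and have steady resting properties. The cells were mature, so that concern does not apply. Yes, go ahead with A.

Analyse the data in the ordinary way. Calculate G = ΔI/ΔV from small steps near rest, compare each hairpin with its controls within each preparation, and report the differences with confidence intervals. B's narrow interval supports the reading that it has little or no effect on conductance under these conditions. Bright GFP tells you that the vector arrived, but says little about how well the hairpin silences. There is no reason to grow older cultures for it.

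Put your next effort into A's specificity, by checking that hairpin-resistant DPP6 restores the resting properties.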